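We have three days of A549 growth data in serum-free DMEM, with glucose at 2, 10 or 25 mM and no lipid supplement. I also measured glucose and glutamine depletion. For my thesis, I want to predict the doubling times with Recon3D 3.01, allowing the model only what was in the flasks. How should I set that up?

You will need three extra reactions. As released, the model cannot convert its own fatty acyl-CoAs into the generic acyl groups used for membrane phospholipids, so strict DMEM gives no growth. The default triglyceride sink masks this by importing material your flasks never held.

Keep that sink closed, together with the other sinks and demands. Permit DMEM and oxygen uptake, with secretion unchanged. Now create the cytosolic pool stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA, and link it onward through Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Replace the assumed equal ratio if you have A549 fatty acid measurements, preserving the CoA balance.

Use temporary demands to establish that every donor is available, since losing one blocks the pool. Linoleate cannot be made by human cells, so choose the octadecadienoyl isomer carefully. Phospholipids and biomass should now form in DMEM, while ATP and carbon production must be impossible without uptake.

Then apply specific uptake rates from your depletion data, maximise growth and calculate doubling time as ln(2) divided by growth rate. Describe any lipid fluxes in your thesis as unvalidated.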